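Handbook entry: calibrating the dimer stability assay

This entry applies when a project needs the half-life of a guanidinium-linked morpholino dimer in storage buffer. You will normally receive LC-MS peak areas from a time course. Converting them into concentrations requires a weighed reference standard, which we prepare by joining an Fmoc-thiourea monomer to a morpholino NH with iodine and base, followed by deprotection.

1. Select N-ethylmorpholine (NEM) as the base. Tetramethylpiperidine, customary for primary amines, attacks the carbodiimide in competition with the morpholino despite being hindered. Its adducts are then the principal contaminants, wasting monomer and biasing calibration if carried through. NEM, being tertiary, gives no lasting adduct.
2. Combine amine (0.055 mmol) and iodine (0.06 mmol) in 1–2 mL of dry dichloromethane. Moisture diverts the intermediate to urea.
3. Add 0.5–1 mmol of NEM, followed by thiourea (0.05 mmol). Do not economize on NEM, because the surplus improves yield and does not deprotect Fmoc. These amounts are not optimized, so check whether more base helps, and pilot nucleobases other than thymine or adenine.
4. Stir at room temperature and look for the summed reactant masses less 33.99 Da. Side reactions also consume thiourea, so its absence is insufficient.
5. Evaporate, take up in ethyl acetate and wash with thiosulfate to remove iodine. Purify, deprotect and establish purity, since weighed impurities inflate reported concentrations.
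6. Calibrate and fit the decay. For first-order loss, the half-life is ln 2/k.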